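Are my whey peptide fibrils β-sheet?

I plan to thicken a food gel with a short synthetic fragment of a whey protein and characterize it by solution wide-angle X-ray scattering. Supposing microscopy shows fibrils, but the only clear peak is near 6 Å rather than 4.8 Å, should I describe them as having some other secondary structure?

Best answer: Check by infrared first. Short semenogelin I fragments can form β-sheet fibrils with that pattern, so don't trust the missing peak in your peptide family without testing it. Replace any trifluoroacetate with chloride, since it obscures the amide I region. Split one D₂O preparation for same-day infrared and scattering, keeping aggregates in the beam. A strong, narrow band near 1620 cm⁻¹ indicates sheets, though less extended ones can absorb at 1630–1635 cm⁻¹. If the band is there, report β-sheet fibrils with no detectable 4.8 Å reflection.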